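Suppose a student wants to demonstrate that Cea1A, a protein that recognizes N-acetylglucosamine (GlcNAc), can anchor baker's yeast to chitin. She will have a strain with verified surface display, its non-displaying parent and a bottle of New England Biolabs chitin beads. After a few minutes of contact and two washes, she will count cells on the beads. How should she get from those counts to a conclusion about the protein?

Start with what a count contains. For a given bead preparation, let A be attached cells divided by beads counted. The parent measures background sticking, so specific adhesion is estimated by

S = A(displaying) − A(parent).

A positive S requires both a working protein and a surface on which it can hold a cell. A value near zero cannot tell her which is missing.

For Cea1A-displaying baker's yeast in a brief assay, S is about zero on these beads untreated, and clearly positive after partial chitinase digestion. Cea1A mainly recognizes β-linked GlcNAc at non-reducing chain ends, so digestion probably creates or exposes binding sites, although it might instead loosen the surface and improve contact. On either explanation, she must measure S on digested beads to judge the protein. The procedure follows from that.

1. To vary only the surface, reserve some beads and partly digest the others with mixed *Trichoderma viride* endo- and exochitinases. Provisional settings are 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes.
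2. Since liberated sugars could occupy the protein and lower S, wash them out.
3. Since each surface has its own background, test both strains on each. Suspend fluorescently stained cells in SC-4 yeast medium containing 10 mM CaCl₂, and combine them 3:1 with beads.
4. To remove loose cells, add 1 mL of that medium to 200 µL of mixture, invert and wait two minutes. Invert again, settle for ten seconds and draw off the liquid. Repeat once.
5. Tally beads, free cells and attached cells across ten fields. Cea1A causes clumping, which must not be counted as bead attachment.

High parent counts call for reducing background first. If S stays near zero everywhere, she should vary digestion and examine display, calcium and binding to a defined GlcNAc ligand. If S is positive on digested beads and falls with free GlcNAc, she should conclude that Cea1A mediates sugar-specific adhesion.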